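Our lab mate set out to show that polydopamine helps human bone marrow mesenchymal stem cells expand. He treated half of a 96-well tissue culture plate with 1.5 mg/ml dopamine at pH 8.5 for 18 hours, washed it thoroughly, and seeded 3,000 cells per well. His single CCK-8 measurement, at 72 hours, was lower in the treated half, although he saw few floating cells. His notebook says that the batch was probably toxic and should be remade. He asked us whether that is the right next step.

A fresh batch may well give the same answer. These cells already thrive on culture plastic, and a substantial polydopamine layer can hold them more firmly while making them divide more slowly. He would then see extra signal during the first 12 hours or so and a shortfall across days one to three. His lone endpoint misses the early phase and cannot distinguish dying cells from a smaller, healthy population.

We recommend this repeat, with the first two steps taking priority.

1. Measure at 4, 12, 24, 48 and 72 hours, keeping his seeding density, which is below the ceiling of about 4,000 per well. Plot treated divided by untreated signal at each time and look for the crossing.
2. Quantify DNA in sister wells and calculate (absorbance − blank) / cell number. If this agrees between surfaces while the total is lower, he has fewer cells with ordinary metabolism.
3. Test division directly with EdU or the S and G2/M fraction. For the exponential phase, report doubling time as elapsed time × ln 2 / ln(final count / initial count).
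4. Centrifuge an inverted plate at 900 g for 10–15 minutes and record the proportion retained, which measures adhesion independently.
5. Try lower concentrations and shorter treatments, where the difference may vanish.
6. Treat polydopamine with grafted collagen as its own condition. It can lift the signal, whereas serum in the medium will not do the same job.
7. Rule out assay artifacts using reagent and formazan in coated wells without cells, plus an ATP readout. Also give cells free particles. No response is expected, since the slowdown depends on touching the layer.

Detailed support for this explanation comes from one laboratory, and results elsewhere vary. He should use the repeat to test it and size the gap before blaming his batch.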